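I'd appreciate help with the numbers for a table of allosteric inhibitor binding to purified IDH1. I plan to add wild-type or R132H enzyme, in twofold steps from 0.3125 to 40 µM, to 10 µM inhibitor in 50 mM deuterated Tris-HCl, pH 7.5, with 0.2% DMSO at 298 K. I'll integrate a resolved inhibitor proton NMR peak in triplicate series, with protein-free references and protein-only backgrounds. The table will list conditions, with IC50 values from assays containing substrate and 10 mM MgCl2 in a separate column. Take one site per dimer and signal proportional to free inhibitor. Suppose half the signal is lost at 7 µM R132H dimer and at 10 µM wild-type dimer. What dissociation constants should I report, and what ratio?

I picture myself as an inhibitor molecule in the tube. I tumble freely and give a sharp peak until a dimer captures me and broadens it away. At half signal, 5 µM of my kind is free and 5 µM is bound, so the dissociation constant equals the free dimer concentration. That is total dimer minus 5 µM, because we occupy a substantial share of the sites.

While I wait for acquisition, I meet no magnesium or substrate. Could that make my measured affinity misleading? In the activity assay they can compete with me or shift the enzyme's conformation, perhaps substantially and differently for each protein. But I need no magnesium to bind this way, and I am being measured in the state that the table describes. With conditions listed and IC50 values separate, its absence needs no correction.

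I would report 2 µM for R132H and 5 µM for wild type, a wild-type to R132H ratio of 2.5, labelled as binding without magnesium or substrate. The uncorrected midpoints would understate that ratio as 1.4. I would take final values and uncertainties from a quadratic binding fit using dimer concentrations, without expecting the IC50 ratio to match.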